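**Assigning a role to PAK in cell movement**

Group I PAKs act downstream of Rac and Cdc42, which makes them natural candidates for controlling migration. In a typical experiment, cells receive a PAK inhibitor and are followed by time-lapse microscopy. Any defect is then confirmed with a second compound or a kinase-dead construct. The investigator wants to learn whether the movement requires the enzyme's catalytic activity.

These tools can all mislead together, because inactive PAK appears to accumulate as a scaffold that overstimulates PI3K in fibroblasts. Reports conflict, and some cancer lines lose phospho-AKT instead, so first examine phospho-AKT, cortactin rings and spreading in your own treated cells. Then compare vehicle, PAK inhibitor, PI3K inhibitor and both, verifying that each drug works. If the combination restores movement, that movement can proceed without PAK catalysis while PI3K is inhibited. A defect beyond that of PI3K inhibition alone supports a requirement. The test is uninformative if the movement itself needs PI3K.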